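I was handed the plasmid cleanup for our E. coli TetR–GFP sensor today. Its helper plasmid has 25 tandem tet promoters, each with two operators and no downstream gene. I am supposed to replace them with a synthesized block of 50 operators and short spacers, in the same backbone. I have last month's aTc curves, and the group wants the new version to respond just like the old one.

The usual approach is to swap site for site, but that ignores context. Bare operators soak up TetR better than operators within promoters, so I should expect 50 to overshoot, giving more leak, less fold induction and a lower aTc midpoint. Our geneless promoters can still initiate transcription, which might hinder TetR, although that mechanism is unproven.

So I need fewer sites. How many? There is no established conversion, so I will order 10, 20, 30 and 50, with varied 10–30 bp spacers, no sigma factor binding elements and a terminator downstream.

I will run these beside the old plasmid and the empty backbone, adding doses below last month's range. For each, I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is aTc, αk is leak, k is amplitude, K is the midpoint and n is steepness. A nearly flat curve gets no K.

I will keep the shortest array that matches the old midpoint, leak and fold induction. Before handing it over, I need a digest after passaging and a cytometry check for noise.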